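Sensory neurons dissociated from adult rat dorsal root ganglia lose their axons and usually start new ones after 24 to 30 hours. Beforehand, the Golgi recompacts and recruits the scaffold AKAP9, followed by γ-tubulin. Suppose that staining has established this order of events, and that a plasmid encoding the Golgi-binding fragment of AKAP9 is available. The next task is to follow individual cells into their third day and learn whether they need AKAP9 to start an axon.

The length of the recording decides the tool. Although the fragment displaces AKAP9 well enough for assays at 24 to 36 hours, it reduces viability too much for multi-day filming, and a dying neuron looks like one that cannot initiate. Use fluorescently marked CRISPR knockout, which lowers AKAP9 by 48 hours and blocks initiation through 64.

Before plating, nucleofect about one million cells with membrane GFP and a BFP-marked Cas9 construct targeting AKAP9. Use 0.5–1 µg of each plasmid, with no more than 2 µg altogether, and change the medium two hours later. Prepare a non-targeting control alongside. Film every 10–20 minutes from 24 to 64 hours, and have the first sustained axon scored blind. For each animal, divide initiating neurons by viable neurons that began without an axon. List deaths and pre-existing axons separately, and confirm that survival matches the control.

Because evidence for depletion is limited, stain parallel dishes for AKAP9 and GM130 at 48 hours. Knockout affects the whole cell, so claims about the Golgi pool also need short fragment experiments.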